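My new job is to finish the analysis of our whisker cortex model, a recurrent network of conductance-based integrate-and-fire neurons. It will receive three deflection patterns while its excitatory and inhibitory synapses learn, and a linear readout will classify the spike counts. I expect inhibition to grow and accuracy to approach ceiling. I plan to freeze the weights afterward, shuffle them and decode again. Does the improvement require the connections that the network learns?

Shuffling can drop decoding to chance, but that only shows I can break this network. In tasks like mine, stronger inhibition alone recovers nearly all the gain, so I need a never-trained control with the final balance.

I'll calculate g, inhibitory over excitatory strength, each being mean peak conductance (weights included) × decay time × |resting − reversal potential|. I'll draw fresh initial weights, multiply inhibitory ones by final g/initial g, and disable plasticity. Initial, trained and matched networks get identical inputs, fresh readouts and held-out scoring across seeds. Whatever gain the control recovers, I'll report as not requiring learned connectivity.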